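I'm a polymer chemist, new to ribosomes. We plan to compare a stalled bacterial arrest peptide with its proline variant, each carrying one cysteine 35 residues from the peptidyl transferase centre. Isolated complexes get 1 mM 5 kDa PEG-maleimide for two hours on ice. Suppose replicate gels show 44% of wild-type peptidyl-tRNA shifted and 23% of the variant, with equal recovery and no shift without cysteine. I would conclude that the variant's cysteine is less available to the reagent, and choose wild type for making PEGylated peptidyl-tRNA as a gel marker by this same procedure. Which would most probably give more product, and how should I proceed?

At 35 residues from the transferase centre, your cysteine should be near the mouth of the exit tunnel. Small changes in chain compaction or position there can alter access for a 5 kDa PEG, so a twofold difference after a proline substitution is plausible.

Could the variant react just as well and then lose its product? A weakened arrest might let PEGylated chains be released from tRNA, removing them from the shifted band and mimicking protection. But that should reduce total peptidyl-tRNA, and you recover equal amounts. Taking that to mean shifted plus unshifted material from comparable inputs, selective loss is unlikely to explain the gap. Isolated complexes on ice also have little opportunity to resume translation.

Could the PEG be attaching elsewhere? Ribosomal proteins carry thiols, but they should consume little of a 1 mM reagent at ordinary ribosome concentrations, and the absence of a shift without cysteine ties your band to the intended site. Your reading of lower availability therefore holds, although it does not tell you which structural change is responsible.

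For the marker, you will repeat the very procedure that gave these numbers, so any losses along the way are already reflected in them. I am fairly confident that wild type will give more product, about 1.9 times as much for the same recovered peptidyl-tRNA. Go ahead with it, scaling up at the same concentrations, time and temperature. Keep the finished marker cold and mildly acidic, and run it on a near-neutral gel, because the ester joining peptide to tRNA hydrolyses readily in alkali.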